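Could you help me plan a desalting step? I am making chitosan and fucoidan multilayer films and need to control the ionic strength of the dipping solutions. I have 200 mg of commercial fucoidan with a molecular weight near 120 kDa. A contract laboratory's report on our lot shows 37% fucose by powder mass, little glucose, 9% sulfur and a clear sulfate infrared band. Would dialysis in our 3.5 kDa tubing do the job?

Yes, dialysis suits this material. It is wasted effort when a powder sold as fucoidan lacks the polymer, which a plausible molecular weight cannot rule out. Your lot already has independent measurements showing abundant fucose and sulfate, so you can proceed without further identity testing.

Dissolve the 200 mg in 20 mL of deionized water. Prepare the tubing as its maker directs, and leave slack when filling it because water will flow in. Dialyze against 2 L of deionized water at 4 °C with gentle stirring. Change the bath two or three times a day for about two days, until its conductivity stays close to that of fresh water after several hours. Your cutoff is far below the average chain size, so most of the polymer should stay inside while the salts leave.

Freeze-dry the contents and weigh them to find your recovery. Then make the dipping solution by mass in your chosen salt concentration. In your methods, call the material dialyzed fucoidan, give the lot number and cite the contract report.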